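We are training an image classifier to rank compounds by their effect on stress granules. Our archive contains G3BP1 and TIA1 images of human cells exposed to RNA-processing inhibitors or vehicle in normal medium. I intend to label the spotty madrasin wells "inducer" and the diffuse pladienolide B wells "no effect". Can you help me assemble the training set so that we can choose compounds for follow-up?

G3BP1 and TIA1 mark several kinds of assembly, and images of unstressed cells cannot show whether granule formation is blocked. Your classifier would therefore learn two wrong labels. Madrasin puncta lack eIF3b, eIF4B and RPS6 and withstand cycloheximide and ISRIB, while prolonged pladienolide B treatment almost completely prevents canonical granules.

1. Acquire paired plates for all compounds and vehicle, finishing one plate with 30 minutes of 0.25 mM arsenite. Vary dose and exposure, because these effects are documented in very few cell lines.
2. Assign "suppressor" where granule frequency or area falls below vehicle plus arsenite. Reserve "no effect" for compounds that change neither plate.
3. Before assigning "inducer", compare puncta with arsenite granules using the three extra markers, cycloheximide (100 μg/ml, 30 min), ISRIB pretreatment (5 μM, 3 h) and relative eIF2α phosphorylation. Decide on the overall profile, allowing for noncanonical granules. File madrasin-like and untested puncta under "stress-like granules".

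Then train, holding out whole experiments. Verify shortlisted hits with thapsigargin, a different inhibitor and target knockdown.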